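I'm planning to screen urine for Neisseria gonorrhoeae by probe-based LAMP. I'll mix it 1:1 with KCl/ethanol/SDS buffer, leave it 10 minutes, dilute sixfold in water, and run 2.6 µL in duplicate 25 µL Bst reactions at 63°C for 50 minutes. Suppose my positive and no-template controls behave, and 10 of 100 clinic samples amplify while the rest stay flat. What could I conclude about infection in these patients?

That's a twelvefold dilution overall, so each reaction receives only about 0.22 µL of urine. If LAMP needs roughly 10 to 100 copies, the urine must contain around 50,000 to 500,000 per mL, even with perfect lysis. Many infections fall below that, particularly in women and people without symptoms. Duplicates barely help, and your positive control doesn't show that a patient's sample supplied enough target. So the ten are probably infected, assuming specific primers, but you can't call the other ninety uninfected or take 10% as the prevalence. I'd concentrate the DNA from about 1 mL of urine, then check sensitivity against a validated PCR before reporting any negatives.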